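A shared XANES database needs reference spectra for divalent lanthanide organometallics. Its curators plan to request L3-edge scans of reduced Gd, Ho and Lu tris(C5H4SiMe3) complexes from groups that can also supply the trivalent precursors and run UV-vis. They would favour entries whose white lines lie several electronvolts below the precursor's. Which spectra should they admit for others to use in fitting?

The selection rule follows from what sets the peak energy. The white line comes from exciting a 2p electron, and an added 4f electron perturbs that core enough to lower it by 7–8 eV. These complexes instead gain a 5d electron, which lowers it by no more than 1 eV for Gd and Ho and about 2 eV for Lu. Demanding a large shift would exclude authentic references.

The distinction must therefore come from shape. Each precursor has a shoulder 2–3 eV below its white line that is lost on reduction. My own suspicion is that a 2p→5d transition slips beneath the main peak once 5d is occupied.

A shoulder produces an extra second-derivative minimum, so request candidate, precursor and 1:1 mixture scans against one foil, collected unfocused under vacuum at 8–100 K. Differentiate them with identical grids and smoothing. Since a little Ln(III) may leave no visible dip, also request UV-vis before and after XANES, followed by an air-exposed scan.

Admit a spectrum as predominantly divalent when the minimum is absent, the UV-vis bands persist and air raises the white line to the trivalent position.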